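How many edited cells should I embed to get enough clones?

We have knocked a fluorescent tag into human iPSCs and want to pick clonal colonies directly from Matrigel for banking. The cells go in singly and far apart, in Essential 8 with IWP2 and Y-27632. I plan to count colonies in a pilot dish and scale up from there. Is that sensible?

Add 1% (w/v) human or bovine serum albumin alongside 10 µM Y-27632 at seeding, before you scale anything. Essential 8 lacks albumin, and the inhibitor by itself leaves many lone cells dying in the gel. Compensating with more cells wastes edited material and risks mixed colonies. The combination gives roughly the survival of 10% CloneR, which you could use instead. Keep IWP2 either way. Experience differs among labs, so include inhibitor-only dishes in your pilot, then size the real run from 100 × colonies / cells seeded.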